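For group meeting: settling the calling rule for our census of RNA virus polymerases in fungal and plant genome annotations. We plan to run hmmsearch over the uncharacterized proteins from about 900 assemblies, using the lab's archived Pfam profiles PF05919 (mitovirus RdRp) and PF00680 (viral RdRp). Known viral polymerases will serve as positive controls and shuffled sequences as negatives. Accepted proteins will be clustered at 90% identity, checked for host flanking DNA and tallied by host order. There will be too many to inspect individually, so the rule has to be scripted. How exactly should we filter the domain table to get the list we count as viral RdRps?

The obvious rule is to accept anything passing each profile's gathering threshold. That should control chance matches, and bit scores stay comparable across assemblies of different sizes. Archived profiles are fine for this, although they will miss some divergent viruses.

What enters the search matters more. Uncharacterized plant and fungal proteins include huge numbers of retrotransposon products, along with some group II intron proteins. Their reverse transcriptases share the polymerase palm and its catalytic aspartate motifs with viral RdRps. I'd worry particularly about PF00680 picking them up, and even a small passing fraction could rival the true hits. With only two viral profiles on offer, such a protein has no better label available.

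Would anything downstream remove it? Shuffling destroys the motifs, so your negatives would look clean, while the positives only test sensitivity. Clustering leaves diverged retroelement copies as separate entries. They also have host flanking DNA, just as integrated viral sequences do. Your tally could therefore partly track retroelement load. I can't predict the size of that contamination, but I'm confident these checks wouldn't expose it.

So I'd make the profiles compete. Run hmmsearch with the gathering thresholds, then scan the passing proteins against the full Pfam library from the same release, including RVT_1 (PF00078) and RVT_2 (PF07727), reporting competitors even below their thresholds. Count a protein once if its viral domain passes the gathering threshold and beats, by at least ten bits, every domain outside the viral RdRp families that overlaps half or more of the shorter alignment. Put closer contests in an uncounted ambiguous category. Label hits covering under half the profile as fragments, but keep them, since endogenous viral copies are often truncated.

The ten bits are my starting judgment, so before freezing the rule, confirm that it rejects known plant and fungal reverse transcriptases while retaining your viral positives.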